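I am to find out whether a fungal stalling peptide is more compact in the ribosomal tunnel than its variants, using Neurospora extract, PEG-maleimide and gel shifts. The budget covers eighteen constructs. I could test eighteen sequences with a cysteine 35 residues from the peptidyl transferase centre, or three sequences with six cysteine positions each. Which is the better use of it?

The broad survey appeals to me, but it gives each sequence a single score and no reference of its own. If something besides the target property lifts that score, I'll be sorting partly by that something. I remember this from masked-image experiments, where one judgement can beat another, probably because the least visible items fall in one category and invite a good guess. Visibility gets mistaken for processing.

My hidden variable would be how well each chain labels after leaving the tunnel. Poor labellers would top my list of compact chains, whatever their shape. With one bacterial arrest peptide, the order really does flip: extended forms top out near 25%, and compact wild type at 40–50%. The reason is unsettled, and I can only suspect the same here, but the survey could never reveal it.

I'll take three sequences, with cysteines at 20, 25, 30, 35, 40 and 45. For each, I'll check that the outer values flatten, divide by that plateau, and note where the ratio passes one half. RNase release should restore labelling at protected sites. I'll call wild type more compact only if its protection reaches further along the chain.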